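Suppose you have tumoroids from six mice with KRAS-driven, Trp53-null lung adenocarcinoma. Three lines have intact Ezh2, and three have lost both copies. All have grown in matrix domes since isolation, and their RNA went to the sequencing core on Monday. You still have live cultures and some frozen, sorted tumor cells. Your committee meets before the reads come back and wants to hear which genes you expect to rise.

Many of you will say Hox genes, since Polycomb represses them. That is a good answer for these cells on plastic. In domes, and in the mouse, you should predict that Hox genes stay silent in both genotypes.

Why? Deleting Ezh2 removes most H3K27me3, but the remainder sits largely at promoters, including those of Hox, Sox and Nkx genes. The genes to bet on are lung lineage genes that actually lose the mark, so tell your committee to expect Foxp2. Perhaps slower division lets EZH1 maintain the surviving sites, although that is unproven.

When the reads arrive, look at raw Hox counts before filtering, and call genes with essentially no reads unexpressed. Verify the deletion by blotting for EZH2 and total H3K27me3. Then sequence those sorted cells, compare genotypes separately in each material, and map the mark in the tumoroids. Your best candidates rise in both materials and lose at least half their peak signal. This expectation rests on one mouse model, so repeat those checks if you change tissues.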